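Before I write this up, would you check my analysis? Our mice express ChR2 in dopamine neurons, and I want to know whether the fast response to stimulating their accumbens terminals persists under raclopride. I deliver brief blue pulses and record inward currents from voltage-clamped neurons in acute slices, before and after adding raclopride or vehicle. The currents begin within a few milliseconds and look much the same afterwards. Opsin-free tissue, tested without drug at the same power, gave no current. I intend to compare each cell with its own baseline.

These currents arise when light opens ChR2 in the terminals, the terminals release transmitter, and receptors open channels in the recorded cell. The whole chain lies within the tissue, and your opsin-free recordings show that the pulse alone produces no comparable signal.

Things are harder when the readout is an animal's movement. A mouse can see the flashes, and a drug that lowers activity may change its reaction to them. Drug-free controls then cannot establish that a surviving rise comes from the opsin, so opsin-free animals need the same drug and light.

You are recording in acute slices, which have no visual input or behavioural state for raclopride to alter. That route to a false response is absent, and your within-cell comparison is appropriate.

1. Keep pulse power, duration, spacing and holding potential constant, and confirm that each baseline is stable.
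2. Apply your usual exclusion rule for changes in series resistance equally to drug and vehicle recordings.
3. Average the sweeps from baseline and from an equal window after the bath has equilibrated. Measure peak amplitude relative to the current just before the pulse.
4. Calculate each cell's change as amplitude after treatment minus amplitude before it.
5. Subtract the mean vehicle change from the mean raclopride change to allow for rundown. Give a confidence interval that accounts for cells coming from the same mouse.
6. Report the amplitude remaining under raclopride, and confirm that its latency and shape match the baseline response.

If a clear current remains at a concentration that blocks D2 receptors, conclude that the fast response persists under that blockade. Use the interval to say how large a reduction is still compatible with your data. You do not need an additional opsin-free raclopride group for this conclusion, which applies to the synaptic current you recorded.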